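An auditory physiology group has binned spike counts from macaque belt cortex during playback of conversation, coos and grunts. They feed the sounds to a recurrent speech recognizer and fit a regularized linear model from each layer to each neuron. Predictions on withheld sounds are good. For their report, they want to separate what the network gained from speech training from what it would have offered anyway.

These spike counts arise as the ear separates sound into frequencies and compresses its amplitude, and later neurons combine the result over time. Part of the response is thus predictable from a lagged, compressed spectrogram. A network receiving such input can predict that part merely by passing it along.

Let I be the score of a regression on the network's own input, and U the score of an untrained layer. Default weights are usually small and full rank, preserving most input information. For early layers, we therefore expect U ≈ I.

Training changes the score to T, so its benefit is B = T − U.

Suppose we instead shuffle the trained weights and obtain P. Their distribution is intact, but these typically larger weights now combine arbitrarily and can lose information, probably by saturating units. Writing D = U − P gives:

T − P = (T − U) + (U − P) = B + D.

The shuffled comparison can thus show a large gap even when B is zero. Knowing T and P cannot separate the terms, so U must be measured.

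1. Instantiate the recognizer with default initialization for several seeds. Keep fixed preprocessing, omit all trained weights and normalization statistics, and average the scores to get U.
2. Obtain I using the same regression and lags.
3. Select a strong spectrogram baseline on validation data. Include cochleagram and log-mel candidates, because uncompressed amplitudes predict misleadingly poorly.
4. Verify U ≈ I in early layers, and investigate saturated or silent units if U is far lower. With waveform or inferior spectrogram input, U may legitimately trail the best baseline.
5. Report B with that baseline, expecting much less benefit for spectrogram input than for waveforms.
6. If P is available, report D separately. When D is near zero, either control gives the same conclusion.

Direct evidence about D is scarce, and it may depend on activation functions and normalization. It also varies with stimuli, so estimate it separately for conversation and calls.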